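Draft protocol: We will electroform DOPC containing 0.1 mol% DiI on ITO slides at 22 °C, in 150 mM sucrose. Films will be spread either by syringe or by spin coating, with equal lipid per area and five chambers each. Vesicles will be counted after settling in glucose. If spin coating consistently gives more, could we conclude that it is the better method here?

Comments: A labelled film is being swollen at a temperature chosen simply because its lipid is fluid. That can fail when the label reorganises the film. DOPE/DOTAP with about 5 mol% aromatic dye needs swelling near 3 °C, probably because its bilayers become interconnected when warmer.

That problem requires a mixture inclined to leave the lamellar phase. This film is DOPC with only a trace of dye, which forms ordinary bilayers and swells well at room temperature. A consistent difference would therefore support spin coating under these conditions. Proceed as drafted:

1. Spread both sets of films from one stock and dry them equally.
2. Swell at 22 °C with your standard DOPC field.
3. Allow equal settling times, count equal areas, and compare the methods using each chamber as one replicate.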